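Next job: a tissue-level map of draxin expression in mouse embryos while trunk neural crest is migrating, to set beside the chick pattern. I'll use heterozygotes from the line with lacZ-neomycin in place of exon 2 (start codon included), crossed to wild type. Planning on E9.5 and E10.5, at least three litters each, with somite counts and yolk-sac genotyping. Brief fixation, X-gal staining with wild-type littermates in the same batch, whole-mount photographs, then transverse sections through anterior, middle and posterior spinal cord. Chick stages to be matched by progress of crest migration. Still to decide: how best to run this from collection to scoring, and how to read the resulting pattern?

The reporter sits in the draxin locus and replaces the start codon, so it should follow the native regulatory elements, and heterozygotes retain a working allele. Could the cassette or lingering β-galactosidase mislead me? The cassette would have to redirect expression to different tissues, which is uncommon for this kind of knock-in. Enzyme persistence, roughly hours to a day or so, could blur when expression stops or leave faint label in cells that have just moved. Neither is likely to redraw a tissue-level map at these early stages.

I'll count noon on the plug day as E0.5, dissect in cold PBS, count somites and save each yolk sac. I'll fix for roughly 15–30 minutes in 0.2% glutaraldehyde, rinse in detergent buffer, and stain in X-gal with ferricyanide, ferrocyanide and magnesium at pH 7.3–7.5. Littermates will get identical development times. After post-fixing and photographing, I'll section at levels defined by somite number and limb buds.

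For each embryo and level, I'll score dorsal and ventral neural tube, roof plate, somite, ectoderm and crest pathway as absent, weak or strong. Anterior levels are developmentally ahead, so chick comparisons will be matched level by level.

I'll read staining that recurs across litters and is absent from wild types as the tissue-level draxin expression pattern, and set those domains directly beside the chick ones at equivalent stages of crest migration.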